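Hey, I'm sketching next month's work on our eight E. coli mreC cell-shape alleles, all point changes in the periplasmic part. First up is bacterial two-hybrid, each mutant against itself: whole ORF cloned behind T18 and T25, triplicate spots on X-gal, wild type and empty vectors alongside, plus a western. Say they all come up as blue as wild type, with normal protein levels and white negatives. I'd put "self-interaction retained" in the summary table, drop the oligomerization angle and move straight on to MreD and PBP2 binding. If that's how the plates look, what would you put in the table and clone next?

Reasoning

Blue spots would tell you that T18 and T25 get close enough to make cAMP, so I'd ask what could bring them together. White negatives exclude general background, and the western excludes gross differences in abundance. Neither shows that the periplasmic surfaces you mutated are touching.

Each whole ORF fusion enters the membrane with its transmembrane helix and coiled coil, either of which could help hold a pair together when another contact has failed. It also arrives in an E. coli reporter strain containing wild-type MreC, MreD, PBP2 and RodZ. Two mutant fusions could therefore join the same native complex and turn blue without binding each other properly. Beyond that, MreC can form assemblies larger than dimers, while the reporter needs only a pair. A mutant that dimerizes but cannot assemble further could look normal, especially on X-gal, where colour saturates.

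So I think there is a substantial risk that eight blue results would hide a real oligomerization defect, though I can't say that any particular allele has one. In the table I'd write "full-length two-hybrid signal indistinguishable from wild type; periplasmic self-association and higher-order assembly unresolved."

Before moving to MreD and PBP2, I'd clone the periplasmic region alone, without the cytoplasmic tail and transmembrane helix, behind T18 and T25 for wild type and all eight alleles. Those fusions should stay in the cytoplasm, away from the membrane anchor and native periplasmic partners. Establish first that the wild-type fragment gives a signal, then compare the mutants by quantitative β-galactosidase assay with your usual western. A drop at normal protein levels would put self-association back in play, while a normal signal would support retained pairing and still leave larger assemblies untested.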